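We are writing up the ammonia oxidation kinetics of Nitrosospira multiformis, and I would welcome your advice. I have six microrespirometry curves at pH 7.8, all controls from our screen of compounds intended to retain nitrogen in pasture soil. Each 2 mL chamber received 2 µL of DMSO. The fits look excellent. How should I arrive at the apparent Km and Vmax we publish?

Plan on new measurements without solvent. Your chambers held 0.1% DMSO, which can take roughly 10% to a third off both constants while sparing growth and fit quality. Your species appears more vulnerable than Nitrosomonas europaea, although the effect is not found consistently and needs checking in your hands.

Divide four independent washed cultures between chambers with and without DMSO, and take each curve to saturation. Publish the solvent-free means with confidence intervals, and give the paired ratios for each constant separately. Your six existing curves describe kinetics in DMSO only.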